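Molecules often need their neighbours in order to interact, so isolating them can make true partners look like strangers. Trimers of the synaptic scaffold gephyrin form no stable complex with their partner collybistin in simple buffer. With brain lipids they do, probably because assembly needs an additional contact between gephyrin molecules.

Likewise, an antibody fragment can ignore each of two histones, the proteins that package DNA, yet bind them together. Whether it touches both, or one shapes the other, is unknown. Testing them singly rejects the correct target.

**Exercise**

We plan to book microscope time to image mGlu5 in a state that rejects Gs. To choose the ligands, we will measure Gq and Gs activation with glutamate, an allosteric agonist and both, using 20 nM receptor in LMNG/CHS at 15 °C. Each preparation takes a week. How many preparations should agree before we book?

**Solution**

The booking rests on two proteins failing to interact in a minimal mixture. Such a failure may only mean that a supporting component is absent, and it will then recur in every repeat. The detergent LMNG leaves mGlu5 without its bilayer, much as gephyrin lacks lipid or one histone lacks the other. Agreement among preparations could therefore send us after a Gs-rejecting state that the ligands don't impose in a membrane.

No number of detergent replicates settles this. Even with CHS present and Gq responding well, mGlu5 can lose Gs activation under the ligand pair and regain it in lipid. Schedule that comparison first. Split the first preparation between detergent and 12% bicelles (DMPC:CHAPSO, 2.8:1), run every ligand condition, and replicate this paired design. Use Dunnett's test against each environment's ligand-free baseline. If Gs activation returns, postpone the booking. If it stays absent, confirm in cells and then book.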